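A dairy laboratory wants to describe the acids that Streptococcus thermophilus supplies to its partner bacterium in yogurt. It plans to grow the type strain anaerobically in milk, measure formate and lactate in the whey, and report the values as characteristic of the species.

Each whey measurement sums the milk's background and one strain's net output. Thus, output = culture − uninoculated milk. A broken enzyme can make that zero even when the species usually produces the acid. In Gardnerella vaginalis, type strain ATCC 14018 has a premature pyruvate formate-lyase stop and gives no detectable formate, unlike UPII 315-A. Replicates share a genome, so averaging cannot remove such an error. It follows that you should compare the relevant reading frames across S. thermophilus strains, choose one with intact copies, and confirm secretion in triplicate before weighing type status.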